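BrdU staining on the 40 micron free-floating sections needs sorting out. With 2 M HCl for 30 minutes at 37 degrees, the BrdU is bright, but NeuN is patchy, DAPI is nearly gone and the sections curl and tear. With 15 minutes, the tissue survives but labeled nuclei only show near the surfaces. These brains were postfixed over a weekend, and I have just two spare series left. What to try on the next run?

I would keep the 30 minutes of HCl, but stain NeuN first and fix it in place before the acid. The bright BrdU shows that this denaturation works, while 15 minutes is probably too little for tissue crosslinked over a weekend.

Complete the NeuN primary and secondary, using an Alexa Fluor dye, then fix in 4% PFA for 15 minutes and wash. Give the acid treatment, neutralize in 0.1 M borate at pH 8.5 for 10 minutes, and wash three times. Incubate with anti-BrdU for 48 hours at 4 degrees with 0.3% Triton. Keep the sections in mesh inserts with plenty of liquid, and avoid brushing them until neutralized, since that is when they tear most easily.

The best alternative is heat retrieval, which loosens the crosslinks and often improves NeuN. Try 10 mM citrate at pH 6 for 30 minutes at 80 degrees, let the sections cool in the buffer, then give 15 minutes of HCl and both primaries together.

Before committing a series, take six sections from one and run two with each method and two with your original 30 minute protocol. Add an acid-free NeuN section if you can. If that is patchy too, fixation is contributing and citrate is the better route. Compare confocal stacks, and choose the gentlest treatment that gives as many BrdU nuclei in the middle as near the surfaces. Keep the second series in cryoprotectant at minus 20 until then.

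If tearing persists, dry the sections onto charged or gelatin-coated slides before treatment, allowing longer antibody incubations because they now penetrate from one side only. If NeuN fails both ways, fall back on DNase I in place of acid, titrated on a few sections.

Weak DAPI is expected because it needs double-stranded DNA, so use NeuN for the anatomy. For future brains, limit postfixation to overnight.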